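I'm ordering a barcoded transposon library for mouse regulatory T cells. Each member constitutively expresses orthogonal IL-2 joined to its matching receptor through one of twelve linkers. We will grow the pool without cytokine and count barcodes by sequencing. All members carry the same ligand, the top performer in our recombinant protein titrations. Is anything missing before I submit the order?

Titration rankings arise when free ligand briefly meets receptors already on the surface. A tethered ligand accompanies its receptor from synthesis, and the ranking can invert: your best protein may barely signal while a weak one keeps cells growing.

Add attenuated, selective ligands, each with all twelve linkers. Divide each barcode's frequency on withdrawal day five by its day-one frequency. Retest leaders individually against starved and fed controls for lasting phospho-STAT5, survival, division and neighbor activation. Support for inversion is narrow, so retain the potent ligand for comparison.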